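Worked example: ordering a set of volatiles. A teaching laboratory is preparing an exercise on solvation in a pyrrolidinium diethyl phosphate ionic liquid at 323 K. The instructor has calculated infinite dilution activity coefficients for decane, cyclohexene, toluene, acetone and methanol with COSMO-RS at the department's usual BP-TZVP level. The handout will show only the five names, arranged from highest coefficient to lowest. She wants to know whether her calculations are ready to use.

They are. The level matters when absolute values are needed in such liquids. Hydrocarbons then tend to come closest with the cheap BP-SVP-AM1, which runs low, while BP-TZVP runs lower and BP-TZVPD-FINE overshoots alkanes about tenfold, despite suiting alcohols, ketones and ethers. Experience varies between laboratories, so anyone quoting magnitudes should check all three against measurements, family by family.

This handout, however, gives only the order of very different solutes, which all three levels reproduce well. The instructor should keep BP-TZVP, sort the five values and print the names.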